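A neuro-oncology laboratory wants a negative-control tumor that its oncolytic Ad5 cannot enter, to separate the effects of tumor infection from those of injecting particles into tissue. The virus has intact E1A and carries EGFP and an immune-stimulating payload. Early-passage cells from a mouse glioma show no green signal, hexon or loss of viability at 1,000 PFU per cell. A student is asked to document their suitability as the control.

Most people would first repeat the fluorescence assay with more virus and accept another blank result.

**Question 1. Why would that fail to qualify the control?**

Even very high doses can leave infected mouse cells dark, because infection may stop after early genes are expressed. Cells without EGFP, hexon or killing can still produce E1A, increase surface MHC I and CD80, and respond in animals. If this supposed control responded, the laboratory could wrongly conclude that tumor infection was unnecessary.

**Question 2. Which measurement should decide?**

Newly expressed E1A should decide. Start by giving the glioma cells and a permissive human line 0, 10, 100 and 1,000 PFU per cell, and run Western blots at 24 and 48 hours. Wash one sample immediately to identify material brought in with the inoculum. Verify weak signals by RT-qPCR, including a no-reverse-transcriptase control. Do not substitute viral DNA, which may come from particles bound outside the cell.

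New E1A disqualifies the glioma as a no-entry control and keeps it as a candidate treatment model. Score it negative only if E1A is undetectable at the highest dose while the human line is positive.

**Question 3. If E1A appears, what comes next?**

Track reporter, payload, hexon and viability through day four. The cells cannot model payload action, spread or oncolysis unless they support those processes.

Stain live cells for MHC I and CD80 at roughly 100 PFU per cell when E1A is present, with no EGFP gate. In three independent experiments, calculate (treated median fluorescence − background) / (mock median fluorescence − background).

Finally, compare vehicle, live virus, UV-inactivated virus and unarmed vector in immunocompetent mice, and test immune dependence through CD8 depletion. For flank tumors, five intratumoral doses of 7.5 × 10^8 PFU provide a starting point. These checks matter because the evidence comes from one melanoma line and one backbone, and E1A is an entry marker whose causal role in immunity remains unproven.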